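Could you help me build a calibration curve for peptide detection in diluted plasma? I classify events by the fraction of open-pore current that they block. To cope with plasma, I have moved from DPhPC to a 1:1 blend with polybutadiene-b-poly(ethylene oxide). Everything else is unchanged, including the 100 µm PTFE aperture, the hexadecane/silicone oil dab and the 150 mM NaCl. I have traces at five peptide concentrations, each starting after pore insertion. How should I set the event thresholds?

Hold off on thresholds until you have changed the oil and checked the seal. Your pretreatment suits pure DPhPC, but this blend is reported to leak when silicone oil is present. Any leak adds to your apparent open-pore current and makes fractional blockades look shallower. If a fifth of the current bypasses the pore, each fraction comes out a fifth too small, and events may fall outside your window. Traces that begin after insertion cannot readily separate the two currents.

1. Fit a fresh film into a chamber free of silicone. Making another membrane on the present film would leave the suspect oil at its rim.
2. Put a drop of 4% v/v hexadecane in pentane on the aperture and give it about two minutes to dry. Treat any DPhPC references this way too.
3. Add buffer, followed by your blend at 5 mg/mL in pentane. Take the level below the aperture and back up, then wait five to ten minutes.
4. Record steady currents at zero and 100 mV with no pore present. Compute G = [I(V) − I(0)]/V and aim for less than 0.1 nS, a difference of 10 pA. Confirm by capacitance that you have a thin membrane, since an oil plug also insulates.
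5. To judge your earlier preparation, measure several separate membranes for each pairing of composition and oil. Extra conductance in the blend with silicone oil alone implicates that pairing. This is worth doing because the report concerns one short copolymer and gives no leak size.
6. Insert a pore and measure its conductance from the current step. Hybrids can favor a smaller oligomer, so your DPhPC value may not carry over.
7. Record the standards again in diluted plasma. Set thresholds from these blockades, using the pore's own current as the denominator, and plot event rate against concentration.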